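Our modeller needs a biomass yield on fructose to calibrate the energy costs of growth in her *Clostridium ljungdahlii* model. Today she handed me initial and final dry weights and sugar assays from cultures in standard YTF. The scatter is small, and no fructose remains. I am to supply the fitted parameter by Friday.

These endpoints could make the model mistake iron shortage for an energy cost. In unsupplemented YTF, this organism runs low on iron and continues fermenting while building little biomass, so complete sugar use proves little.

I need fructose and OD time courses from one inoculum, with and without 20 µM iron(II). Consumption that levels off at a steady rate while sugar remains is the warning. If iron keeps the rate climbing until exhaustion, I will fit the supplemented yield. Lots may differ, so I will measure the gain in ours.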